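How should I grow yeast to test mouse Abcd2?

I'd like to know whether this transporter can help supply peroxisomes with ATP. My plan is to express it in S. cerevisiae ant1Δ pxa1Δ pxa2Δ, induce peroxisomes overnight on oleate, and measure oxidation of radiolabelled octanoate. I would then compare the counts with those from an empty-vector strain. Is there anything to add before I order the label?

Best answer: Add cultures grown on 2% ethanol, without oleate or Tween 80. In this strain, human ABCD2 and ABCD3 increase octanoate oxidation after ethanol growth but look inactive after oleate growth, so oleate alone could hide your mouse protein too.

Run both media in parallel, each with its own empty vector and human ABCD1 as a positive control. ABCD1 works on either, so it can't choose the medium for you. If neither gives an Abcd2 gain, check expression and peroxisomal targeting. Otherwise, continue with a medium in which Abcd2 beats empty vector.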